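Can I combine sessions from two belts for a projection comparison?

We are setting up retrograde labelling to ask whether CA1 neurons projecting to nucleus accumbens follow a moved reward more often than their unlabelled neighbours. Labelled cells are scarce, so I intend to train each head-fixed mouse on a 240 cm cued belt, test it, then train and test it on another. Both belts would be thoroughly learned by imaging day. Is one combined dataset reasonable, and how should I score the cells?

Keep the belts separate. Equal familiarity does not make them interchangeable, because CA1 can switch to mostly goal-referenced coding in the second environment where it meets a task and hold that bias through matched training. Pooling could inflate your goal fractions and blur a projection difference. Simply comparing a learned belt with a new one won't diagnose this, as novelty and order change together.

Treat it as something to check in your mice. The supporting evidence is scant, comes from tactile belts, and doesn't establish anything about your projection. Results across labs are mixed for reasons nobody has pinned down. In virtual reality, the goal share may rise only a little while spatial coding carries on.

Here is how I would run it.

1. Alternate the starting belt between mice, train with the reward in one spot, and count laps.
2. Complete the first belt's test before showing the other. A later return may not give the same baseline.
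3. Test the second belt on day one and again at the first belt's lap total. This is the deciding comparison: drifting back to baseline suggests novelty, and staying high suggests history.
4. Give controls repeated tests on their first belt to capture elapsed time and repeated moves. With enough mice, assign each test its own cohort with no earlier reward moves.
5. For each test, image roughly 100 laps, displace the reward 120 cm, and image another 100.
6. For cells with dependable fields in both blocks, compute d = min(|Δ|, 240 − |Δ|) from the peak displacement Δ. Score d ≤ w as space-referenced, d ≥ 120 − w as goal-referenced, and the rest as intermediate. Choose w where shifts in an unmoved-reward session drop to chance. Random remapping alone puts 2w/240 in each referenced category.
7. Show all three categories by mouse, test and label. Intermediates may approach half.
8. Cross-check by correlating the blocks' population vectors at equal belt positions and at equal positions relative to reward. Plot field locations as well, since goal fields may sit just past the reward on one belt and span the other.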